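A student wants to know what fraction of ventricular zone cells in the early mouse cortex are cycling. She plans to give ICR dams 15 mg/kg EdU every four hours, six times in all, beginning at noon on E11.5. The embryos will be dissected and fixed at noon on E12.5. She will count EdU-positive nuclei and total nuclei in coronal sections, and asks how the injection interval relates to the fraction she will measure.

A nucleus becomes labeled when its S phase overlaps a period of EdU availability. If S phase lasts S hours and each dose remains available for A hours, no passage through S escapes when the interval is shorter than S + A. Frequent dosing therefore drives labeled nuclei divided by total nuclei toward the cycling fraction.

When offspring must be reared, stillbirth and abandonment force wider spacing at this stage. Her embryos are fixed at E12.5, so that constraint is absent. She should keep the four-hour schedule and count as planned, checking for tissue toxicity as usual.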